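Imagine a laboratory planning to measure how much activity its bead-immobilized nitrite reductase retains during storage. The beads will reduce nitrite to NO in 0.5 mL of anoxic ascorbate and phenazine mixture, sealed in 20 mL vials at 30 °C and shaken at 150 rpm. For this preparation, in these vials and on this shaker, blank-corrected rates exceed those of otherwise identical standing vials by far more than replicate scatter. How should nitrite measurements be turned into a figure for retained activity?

The usual approach is to shake the vials and calculate activity from nitrite loss, and its weak point is taking the benefit of shaking for granted. With "Ca. Kuenenia" preparations in this kind of assay, a larger headspace increases the rate, yet shaking depresses it. Other systems may or may not follow suit, which is why agitation needs support from a matched comparison. Here it has that support, for the very beads, vials and shaker to be used. The ordinary procedure therefore applies.

The calculation follows from a nitrite balance.

1. At each storage age, prepare triplicate vials for each sampling time, all with the same bead mass m, liquid volume V and starting nitrite concentration C0. Prepare blanks with enzyme-free beads.
2. Seal them anoxically and incubate them together in darkness at 30 °C and 150 rpm.
3. At two and four hours, separate the liquid from the beads and measure its nitrite concentration, calling it Cs in a sample and Cb in a blank.
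4. A sample loses V × (C0 − Cs) through enzymatic and background processes together, while a blank loses V × (C0 − Cb) through background alone. The enzyme's share is the difference, V × (Cb − Cs).
5. Divide by elapsed time t and bead mass to obtain the activity, A = V × (Cb − Cs)/(t × m). Using millilitres, millimolar concentrations, hours and grams gives micromoles per hour per gram.
6. Check that both sampling times give similar values of A. If the later value is lower, use an earlier interval over which consumption is linear.
7. Calculate the percentage retained as 100 × A(stored)/A(fresh).

That ratio reflects storage only when the assay conditions are the same throughout. The laboratory should keep its vials and fill unchanged and shake every set at 150 rpm.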